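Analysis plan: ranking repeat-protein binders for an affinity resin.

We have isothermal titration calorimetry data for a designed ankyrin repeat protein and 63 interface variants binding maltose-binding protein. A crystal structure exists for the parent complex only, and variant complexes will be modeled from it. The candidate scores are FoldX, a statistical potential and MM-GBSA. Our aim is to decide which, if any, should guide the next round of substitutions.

The unit of comparison will be the builder–score pair. Comparing scores on one set of models could eliminate a good score because of structural errors common to that set, which minimization, side-chain repair and averaging may leave intact.

1. We will reserve a quarter of the variants for confirmation.
2. Every sequence, including the parent, will receive 20 Modeller and 20 Rosetta models, with identical template and subsequent minimization.
3. Each score will be run on both ensembles with its own preparation step. Variant means will be correlated with ΔG = RT ln Kd.
4. We will add models if correlation is still rising with the number averaged.
5. The six pairs will be compared by bootstrapping over variants, and the leader will be tested on the reserved set.

No score will be rejected unless it performs poorly with both builders. Support for a large builder effect is limited and comes from antibodies, so we will report each score's difference between builders with its interval. All models assume the parent's binding orientation.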